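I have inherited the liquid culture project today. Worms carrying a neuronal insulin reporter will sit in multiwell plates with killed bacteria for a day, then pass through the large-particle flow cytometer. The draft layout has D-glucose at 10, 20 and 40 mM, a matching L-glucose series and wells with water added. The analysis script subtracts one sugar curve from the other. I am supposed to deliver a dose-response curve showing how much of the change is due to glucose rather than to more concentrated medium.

What would that script return if both sugars dimmed the reporter equally? I would get a flat line and be tempted to blame osmolarity. But L-glucose is still a reducing sugar, even though worms do not metabolize it, and it can produce a glucose response of its own. Switching to a cytometer does nothing to remove that ambiguity.

I therefore need sorbitol at 10, 20 and 40 mM on every plate from the outset. My main curve will be D-glucose minus sorbitol. Assuming effects add, I can divide it at each dose into L-glucose minus sorbitol, the shared nonosmotic portion, and D-glucose minus L-glucose, the portion needing metabolism or stereospecific recognition. Sorbitol minus water gives the osmotic curve. I will calculate confidence intervals across independent cultures.

If both glucose curves separate from sorbitol, I will favor glucose itself. If all three fall together, osmolarity is the likelier explanation. I am assuming sorbitol imposes a comparable load, so an unclear result calls for an unrelated osmolyte. L-glucose is inactive for some readouts, and these wells will tell me about ours.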